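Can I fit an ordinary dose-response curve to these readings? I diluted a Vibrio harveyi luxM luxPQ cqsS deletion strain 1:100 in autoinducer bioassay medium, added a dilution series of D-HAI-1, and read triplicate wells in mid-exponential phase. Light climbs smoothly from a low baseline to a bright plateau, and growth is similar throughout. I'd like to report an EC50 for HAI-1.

Yes, you can. Extra care is needed when a strain keeps all three receptors, as a luxM luxS mutant does. In young cultures of that strain, the empty AI-2 and CAI-1 receptors keep phosphorylating the shared relay. HAI-1 may then give only about a thousandth of AI-2's light, despite doubling the response to low AI-2, and strong late responses may involve accumulated CAI-1. Reports on that behaviour are mixed, so compare early and late readings if you ever switch to that background.

Your strain lacks luxPQ and cqsS. Those receptors cannot hold the light down or respond to background signals, so a strong response through LuxN is just what you should expect.

Subtract the medium blank from each light reading and divide by optical density. Fit R = bottom + (top − bottom)/(1 + (EC50/c)^h), where c is HAI-1 concentration and h is the slope factor. Inspect the residuals, confirm that the lower plateau matches your vehicle wells, and repeat with independent cultures. Report the EC50 with its confidence interval, genotype and read time.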